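A biochemist naturally expects that if protein A pulls protein B out of an extract, B will pull out A. In membrane complexes, true partners often fail the return test, perhaps because subunits separate during capture. Insist on both directions and you can get a convincing list with real members of the complex missing.

What travels beyond biochemistry is that being right about everything you accept tells you little about what you refused.

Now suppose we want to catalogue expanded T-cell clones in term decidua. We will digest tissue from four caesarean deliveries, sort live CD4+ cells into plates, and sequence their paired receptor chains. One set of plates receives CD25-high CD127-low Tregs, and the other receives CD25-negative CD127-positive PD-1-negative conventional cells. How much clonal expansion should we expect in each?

Each extra marker is another return test that a true member might fail. Some decidual Tregs express CD127, so their clones may be underrepresented. The conventional plates may suffer more. We know from their expression profiles that PD-1-high FOXP3-negative cells, although sometimes called regulatory, are probably conventional effectors, and they include expanded clones. Our gate leaves them out. Expect a conventional repertoire that may look misleadingly unexpanded, tempting us to say that only Tregs respond locally.

For a fuller catalogue, collect Tregs as CD25-high CD26-low. Collect conventional cells across the CD25-low/intermediate range, stopping short of the Treg boundary. Record CD127 and PD-1 for each cell without selecting on them, and use CD25/CD127 gates only for blood. Not every laboratory finds the same pattern, so before filling plates, counterstain spare aliquots from several donors for FOXP3 and Helios, and check each Treg gate's purity and recovery.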